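This method is for detecting protein phosphorylation in yeast extracts by western blot with a phospho-specific antibody. The common practice of heating cells in SDS can erase the signal entirely, even with fluoride and EDTA present. In Saccharomyces cerevisiae, phosphoserine 97 of Cdc34 is undetectable with a polyclonal antibody after cells are heated at 95°C for five minutes in reducing 2% SDS, whereas glass-bead lysis gives a band without enrichment.

Heating in SDS may be the responsible step, although extraction without beads might instead fail to release the phosphorylated pool or leave phosphatases time to act. The molecular reason for the loss is unknown.

For this site, use bead lysis without heating. Pellet the cells at 4°C and freeze them immediately in liquid nitrogen. Wash the pellet in water and resuspend it in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, with protease inhibitors. Beat with 0.5 mm acid-washed glass beads until the protein reaches about 5 µg/µl, typically three one-minute rounds. Add Laemmli buffer to about 50 µg of protein and, as a precaution, load it unheated. If you need denaturing conditions, bead lysis in 8 M urea can also allow detection.

Confirm that a recovered band is specific. One way is to check that it is absent from excess unphosphorylated recombinant protein and from a viable mutant lacking the site, and that it shifts when the protein is truncated.

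The loss is established for this site and antibody, and many other phosphoserines tolerate brief boiling. For another site, antibody or organism, take the cheap precaution of comparing extractions before trusting a blank blot or investing in enrichment. Split one culture between hot SDS and unheated bead lysis, and probe equal amounts for phosphorylated and total protein. If neither gives a phospho-specific band, check the antibody with a phosphorylated standard, and add some of that standard before lysis to check that its signal survives the procedure.

Hot SDS denatures phosphatases quickly, whereas native lysis can leave them active, so keep it for sites where it gives an equal or stronger signal. By default, use unheated bead lysis for Cdc34 phosphoserine 97, and make it the first thing you try whenever a hot SDS extract of yeast gives no phospho-specific band.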